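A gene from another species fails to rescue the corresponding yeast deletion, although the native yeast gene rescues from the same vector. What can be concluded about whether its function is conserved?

Very little can be concluded yet. The yeast control validates the vector and assay, but does not show that the foreign protein is made or can work in yeast.

1. Expression may be poor. Check a tagged version by Western blot, and try an intron-free, codon-optimised sequence or another promoter.
2. The protein may misfold or mislocalise. Check its location, lower the growth temperature, or substitute a yeast targeting signal.
3. It may not recognise yeast partners. Try coexpressing its own partner or making chimeras.
4. It may be toxic. If it slows wild-type yeast, reduce expression.

Also confirm that you have the true orthologue and appropriate isoform. If the gene was synthesised from a database entry, compare it residue by residue with an independent sequence from that species, since a small reference error can leave a full-length protein that barely expresses. If rescue still fails, assay its activity directly or test the yeast gene in the other species, since function can be conserved without the proteins being interchangeable.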